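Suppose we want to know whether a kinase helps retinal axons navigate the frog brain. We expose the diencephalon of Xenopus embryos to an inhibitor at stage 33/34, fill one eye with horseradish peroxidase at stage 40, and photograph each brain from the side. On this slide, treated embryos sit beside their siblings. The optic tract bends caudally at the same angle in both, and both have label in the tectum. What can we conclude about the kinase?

Very little so far, because angle and arrival describe only the successful axons. When guidance fails, many axons often stop at the bend while their neighbors carry on perfectly. So ask how much of the tract gets through. With the images blinded, measure its width at the bend, perpendicular to its course, and then its greatest width beyond the bend. Divide the second by the first in every well-filled brain, even those with tectal label. Controls sit near one. A lower ratio than in siblings, with axons ending at the bend, points to a partial stall.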